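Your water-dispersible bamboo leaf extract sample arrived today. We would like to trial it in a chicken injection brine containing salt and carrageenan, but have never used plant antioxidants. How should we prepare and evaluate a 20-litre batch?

Start at about 0.02% extract in the injected chicken. At 15% injection over raw weight, that means 0.15% in the brine, or roughly 32 g in 20 litres. At 10% injection, use about 46 g. Check this against the sample's specification, and confirm that it is permitted in poultry in your market before tasting or sale.

Disperse the extract in a litre of lukewarm water taken from the batch allowance. In the remaining cold water, dissolve any phosphate, then the salt, then disperse the carrageenan, which lumps less after salt. Add the extract last, keep the brine at 0 to 4 °C and use it that day, stirring so the carrageenan stays suspended. Use softened water and stainless steel or plastic, since iron darkens polyphenols. Try one litre first, looking for darkening or clumps that could block needles.

Compare against your normal brine using the same chicken lot, ideally adding half and double doses. Weigh before and after injection to establish the actual dose. Record purge, cooking yield and colour, then assess flavour and TBARS, an oxidation measure, over shelf life. For a quick answer, cook, refrigerate for two to three days, reheat and taste blind for warmed-over flavour.

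Choose the lowest effective dose. If bitterness or yellowing appears, halve it and add about 0.04% sodium ascorbate on product weight.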